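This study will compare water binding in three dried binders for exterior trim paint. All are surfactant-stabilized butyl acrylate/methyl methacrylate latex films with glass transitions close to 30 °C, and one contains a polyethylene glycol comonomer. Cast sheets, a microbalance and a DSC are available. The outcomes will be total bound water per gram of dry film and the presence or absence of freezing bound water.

Eligible scans will come from pieces weighed dry, immersed in excess water for seven days, and reweighed at loading. Pieces wetted in the pan and scanned promptly will not be used. These films absorb water over days, so that preparation yields no freezing bound peak and understates total bound water by up to about half relative to a week's soak, even with thermal cycling.

Scans will span −60 to 60 °C at 5 °C/min, with peaks assigned on cooling. The peak near −20 °C will be treated as free water and the one near −45 °C as freezing bound water. Any run ending at −30 °C would miss the latter and will be repeated.

Total water will be loading mass minus dry mass. Total bound water will be total water minus free water, expressed per gram of dry film.

A week may not bring every binder to equilibrium, since films containing polyethylene glycol can still be absorbing at around ten days. Companion pieces will therefore be weighed daily. Every result will carry its soak time, and any binder still gaining mass will be tabulated as a seven-day, nonequilibrium value.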